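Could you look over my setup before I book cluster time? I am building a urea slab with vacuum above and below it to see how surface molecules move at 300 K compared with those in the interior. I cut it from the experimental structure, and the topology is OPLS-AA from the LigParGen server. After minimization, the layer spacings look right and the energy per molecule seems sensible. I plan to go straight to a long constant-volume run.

Accepting a slab on minimized spacings and energy is customary, but both can pass when the crystal is unstable. LigParGen effectively replaces tabulated OPLS-AA with another force field, whose stronger charges appear to make urea dense and amorphous. You could mistake that for surface disordering.

First remove the vacuum. Run a periodic block, five cells per side, at 300 K and 1 bar for 10 ns or more, letting each axis adjust separately. Do this with both parameter sets, expecting LigParGen's to lose order. Build your slab with one that retains the experimental packing.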